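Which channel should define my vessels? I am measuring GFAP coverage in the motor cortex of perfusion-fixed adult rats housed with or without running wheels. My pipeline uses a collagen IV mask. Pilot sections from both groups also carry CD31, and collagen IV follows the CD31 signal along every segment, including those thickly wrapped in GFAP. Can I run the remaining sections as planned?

Go ahead with the collagen IV mask. It causes trouble in fixed rat brain when heavily GFAP-wrapped segments fail to stain, because losing those segments pulls measured coverage down. Your CD31 channel independently shows that collagen is continuous through exactly those places in both groups, so that source of bias is absent. Keep the pilot's antibody and processing, and apply one contact distance throughout. For each rat, divide the collagen-defined surface within that distance of GFAP by the total surface and multiply by 100. Mention the CD31 agreement in your methods.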